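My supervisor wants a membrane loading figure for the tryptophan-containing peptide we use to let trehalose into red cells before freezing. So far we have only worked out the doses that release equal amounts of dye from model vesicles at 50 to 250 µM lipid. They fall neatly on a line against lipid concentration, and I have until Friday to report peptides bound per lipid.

That slope is tempting, but even straight leakage plots give apparent values and may overstate partitioning severalfold. The evidence is limited, so I should test our peptide. I will record blank-subtracted tryptophan spectra with dye-free vesicles under our incubation conditions. Then I will fit free and blue-shifted bound log-normal bands, fixing the free position and width from a peptide-only standard. The free amplitude, scaled against that standard, gives free peptide, and loading is (total − free)/lipid. Partitioning can rise and fall with either concentration, so I will cover both ranges and interpolate.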